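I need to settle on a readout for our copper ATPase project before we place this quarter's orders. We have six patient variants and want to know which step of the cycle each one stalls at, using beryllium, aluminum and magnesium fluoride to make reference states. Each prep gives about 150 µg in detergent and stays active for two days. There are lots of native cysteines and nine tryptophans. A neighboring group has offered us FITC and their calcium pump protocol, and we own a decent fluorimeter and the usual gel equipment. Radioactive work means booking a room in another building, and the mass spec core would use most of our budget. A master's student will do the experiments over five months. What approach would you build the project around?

Build it around limited proteolysis, supported by a colorimetric ATPase assay. Both are cheap, need little protein and tolerate your cysteines and tryptophans. I would decline the FITC, because copper ATPases lack the conserved nucleotide-site lysine that makes labeling selective in calcium pumps.

Spend the first six weeks on wild type. Use 2 µg per lane, titrate trypsin from 1:1000 to 1:20 by weight for 15 minutes at room temperature, and try proteinase K if the states look alike. Stop with TCA, since digestion can continue in sample buffer. For references, preincubate for 30 minutes with 5 mM magnesium chloride and 5 mM sodium fluoride, alone or with 50 to 100 µM beryllium sulfate or aluminum chloride, using BCS to remove copper. These approximate the product state, E2P ground state and dephosphorylation transition state, respectively. Confirm trapping by inhibition, as some may give identical patterns.

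Then compare each variant under those conditions and with chelator alone, copper, copper plus AMPPCP, and copper plus ATP, keeping the copper reduced. The fluorides show which states a variant can reach, while the ATP sample suggests where it accumulates. That panel in duplicate takes about 30 µg, leaving plenty for malachite green assays of copper-stimulated activity. Do digests and activity on the first day and freeze the stopped samples for later gels. Aim for three preps per variant, with a catalytic aspartate mutant as the background control.

Proteolysis won't prove which rate is slow, so reserve a week or two in the radioactive room for phosphorylation and chase experiments on the most interesting variants. Make that the main approach if wild type gives no distinct patterns by week six. Tryptophan fluorescence deserves an afternoon, but with nine residues the changes may cancel.

Order both proteases, the salts, BCS, reductant, nucleotides, malachite green reagent and a sensitive fluorescent gel stain. Buy the beryllium as a solution so the student never handles its carcinogenic dust.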